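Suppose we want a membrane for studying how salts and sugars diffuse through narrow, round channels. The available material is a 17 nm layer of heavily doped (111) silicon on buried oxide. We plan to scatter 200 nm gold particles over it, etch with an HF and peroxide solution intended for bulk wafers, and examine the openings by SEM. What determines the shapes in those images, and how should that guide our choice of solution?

Start with how an opening forms. Gold catalyzes the reduction of peroxide, the adjoining silicon is oxidized, and HF dissolves it. An opening therefore records where a particle has been active.

In a bulk wafer, there is always more silicon below, and an HF-rich bath is the usual route to straight pores. In a film, the downward path soon ends at oxide. Any further silicon must be removed sideways, so a round hole requires little lateral travel.

Abundant HF does not guarantee this. On 18 nm (100) silicon in about 19 M HF, 155 mM peroxide makes 200 nm gold cut slits under 10 nm wide and up to several micrometers long. Round pores are inconsistent at 40 or 80 mM and become consistent near 20 mM. My money is on the gold coming loose at the oxide when peroxide is low, with slower travel as the outside bet.

That gives us a candidate solution. Since 30% peroxide is about 9.8 M, reaching 20 mM takes roughly a 480-fold dilution. Since 49% HF is about 29 M, it must make up two thirds of the volume to remain near 19 M. Water, HF and peroxide at 160:320:1 meet both conditions.

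Our doping and orientation differ, so I only suspect that this film will respond the same way. To find out, prepare two gold-bearing 5 × 7.5 mm chips and tape their backs. Under full HF precautions, because small skin exposures can be deadly, give one 20 µL of the bulk solution and the other 20 µL of the freshly mixed candidate, each for 60 seconds.

Rinse, dry and image fields several micrometers across. HF passing through a pore hollows out a circle of oxide, about 200–300 nm wide under (100) films, whereas a slit appears as a long line. Allow for tracks beside some pores even at low peroxide.

We will stay with the bulk solution if it makes pores without slits, and adopt 160:320:1 if it alone does so.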